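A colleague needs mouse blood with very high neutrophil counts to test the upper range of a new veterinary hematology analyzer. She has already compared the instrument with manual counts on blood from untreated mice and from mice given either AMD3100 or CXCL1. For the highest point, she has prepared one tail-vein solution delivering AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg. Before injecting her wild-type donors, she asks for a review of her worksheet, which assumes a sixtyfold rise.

Set the mixed solution aside, and give AMD3100 a full 20 minutes before the intravenous CXCL1. Delivered together at these doses, the agents can kill mice quickly, and wild-type donors are not exempt. Uneventful single-agent sessions cannot establish that the mixture is safe. The same amounts have been tolerated with the delay, whereas two injections in quick succession should be treated as simultaneous.

The worksheet also overestimates the yield. Each agent gives something like an eightfold rise, and their effects roughly add. She should expect about 10 to 14 times baseline, or at best twice a single-agent response.

The revised procedure is as follows.

1. Prepare the agents separately, and agree on humane endpoints with the veterinary staff.
2. Start with a few donors, using the routes intended for the full collection, and take a small predose sample from each.
3. Inject AMD3100, time 20 minutes, and inject CXCL1. Call the second injection time zero. Comparison donors receive vehicle in place of either or both agents at the same times.
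4. Stay with the animals and observe them without a break. At any distress, halt dosing, apply the endpoints, and review the dose, route and gap.
5. Sample at one, two and three hours to find the best collection time. For reference counts, initially dilute combination blood twice as much as single-agent blood.
6. Divide each absolute count by the donor's predose count. Keep the absolute values, since they determine whether the analyzer's upper range is covered.
7. Scale up only if donors stay well and their counts exceed those from either agent alone.

The small first session is her own check on a hazard that is sparsely documented and not seen consistently across laboratories. Its mechanism and its frequency in unirradiated donors are unknown, but the precaution costs only 20 minutes.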